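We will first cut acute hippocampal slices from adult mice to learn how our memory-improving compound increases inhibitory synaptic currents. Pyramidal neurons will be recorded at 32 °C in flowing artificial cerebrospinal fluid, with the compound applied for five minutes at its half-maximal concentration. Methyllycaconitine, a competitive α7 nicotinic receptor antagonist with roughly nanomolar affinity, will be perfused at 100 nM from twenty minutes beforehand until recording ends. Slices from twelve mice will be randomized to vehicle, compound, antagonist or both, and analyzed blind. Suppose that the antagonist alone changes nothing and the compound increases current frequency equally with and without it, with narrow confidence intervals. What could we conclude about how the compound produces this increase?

An unchanged response is informative only if the antagonist would have blocked α7 receptors under these conditions. At 100 nM with an affinity near 1 nM, methyllycaconitine occupies about 99% of its sites. Competition could overcome that, but it would take roughly a hundred times more agonist to restore the original response. The compound is applied at only its half-maximal concentration, so with a simple concentration-response curve, an α7-mediated effect would fall from 50% of maximum to about 1%. Even a fivefold weaker affinity would leave under 5%. A modulator that enhances the action of endogenous acetylcholine or choline would likewise lose its effect when their binding sites were blocked.

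Penetration into the tissue is the next consideration. For a typical slice, the centre lies 150 to 200 micrometres from the surface, and a molecule of this size diffuses that far in a few minutes. Binding slows the process somewhat, but twenty minutes of pretreatment gives a comfortable margin, and continued flow prevents depletion or washout during the five-minute application.

The antagonist's lack of effect alone does not suggest failure, because α7 receptors usually contribute little to baseline inhibitory activity in resting slices. It also means that the two responses start from comparable baselines. A ceiling is unlikely to conceal a block at a half-maximal dose, and sampling noise cannot plausibly do so either. Dependence on α7 predicts losing nearly the whole increase, which narrow confidence intervals from a randomized, blinded comparison would readily exclude.

It would be reasonable to conclude, with good confidence, that the compound raises inhibitory current frequency in these slices through a mechanism that does not require conventional α7 receptor activation at this concentration. The higher frequency is consistent with greater interneuron firing or GABA release, although the responsible target and its connection to memory remain open. The experiment can proceed as designed.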